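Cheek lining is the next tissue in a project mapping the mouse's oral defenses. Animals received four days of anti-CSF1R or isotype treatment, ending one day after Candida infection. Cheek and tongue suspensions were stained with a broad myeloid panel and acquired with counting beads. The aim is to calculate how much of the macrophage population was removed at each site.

A cytometer samples cells and beads in equal proportion, so:

N = (cell events / bead events) × beads added / fraction of sample stained.

The live CD45⁺CD11c⁺MHCII⁺ count sums Langerin⁺ cells (L), Langerin⁻ residents (R) and recruited monocytes (M). Treatment scales each by its own factor:

Treated/control = (aL + bR + cM) / (L + R + M).

One pooled ratio cannot determine three factors. Gating on CD64 does not isolate R either, because tongue Langerin⁺ dendritic cells are CD64-high.

Therefore, resolve the terms using Langerin, CD11b, Ly6C and CCR2, from digests containing trypsin to release L. For each, calculate:

Depletion = 1 − N(treated) / N(isotype).

Both groups must be infected, since infection shifts the counts itself. An additional uninfected pair measures resident loss without the influx.

Experience elsewhere suggests that macrophages should vanish. In the tongue, however, expect a to be small while the Langerin⁻ total barely changes. That expectation has narrow support and permits some decline in R. For cheek, neither those factors nor the markers' meanings can be assumed, so measure each ratio and check lineage with Zbtb46.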